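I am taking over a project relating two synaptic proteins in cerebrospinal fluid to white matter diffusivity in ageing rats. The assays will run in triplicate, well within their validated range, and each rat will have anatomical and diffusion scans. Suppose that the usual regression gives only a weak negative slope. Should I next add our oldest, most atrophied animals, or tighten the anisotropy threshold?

Most people would blame assay noise, but triplicates in the validated range make that unlikely. I am more concerned about enriching for animals that carry an extra influence on the readouts. Such subjects look more affected whether or not they are. Mice with compressed spinal cords can have worse gait yet swim faster than their comparison group, probably because pain shortens their stride.

My atrophied rats are likely to have the biggest ventricles. If the explanation proposed for humans carries over, their proteins will be diluted and their white matter voxels contaminated with fluid. Adding them could steepen the slope, and I would wrongly celebrate a synaptic link. A stricter threshold wouldn't address dilution or guarantee clean voxels.

My next step will be to measure ventricular and intracranial volumes, regress one on the other, and keep the standardised ventricular residual. I will check how it relates to each protein and to diffusivity, then fit each protein and region with and without it, including any added rats. I will report both coefficients with confidence intervals, calling a slope independent of ventricular size only if it holds.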